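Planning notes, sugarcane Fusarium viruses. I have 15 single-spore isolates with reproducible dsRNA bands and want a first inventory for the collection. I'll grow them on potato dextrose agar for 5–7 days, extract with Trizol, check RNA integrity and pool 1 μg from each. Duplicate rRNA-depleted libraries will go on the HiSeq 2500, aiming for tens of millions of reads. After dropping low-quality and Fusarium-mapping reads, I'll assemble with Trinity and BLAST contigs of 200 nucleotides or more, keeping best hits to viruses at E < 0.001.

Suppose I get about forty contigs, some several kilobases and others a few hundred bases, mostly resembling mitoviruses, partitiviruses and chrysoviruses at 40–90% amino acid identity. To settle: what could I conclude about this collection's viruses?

I could conclude that the collection carries a varied set of RNA viruses, mainly relatives of mitoviruses, partitiviruses and chrysoviruses, with the more divergent sequences being candidates for new species.

Could assembly or contamination have produced them? Misassembly can join close variants, but it won't invent kilobases of coherent viral coding sequence. Stray reads might explain an occasional short, poorly covered contig, but these are typical fungal virus groups, and the isolates already show reproducible dsRNA bands independently of sequencing. Neither possibility threatens the overall inventory.

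Forty contigs will represent fewer than forty viruses, because partitiviruses and chrysoviruses have segmented genomes and short contigs may be pieces of the same RNA. I'll count distinct polymerase sequences for a working total. Those near 40% identity are likely to be new, while those near 90% may be strains of known species, depending on each family's criteria.

The pool doesn't show which isolate carries what, so next I'll run contig-specific RT-PCR on all 15 and complete the most interesting genomes by RACE.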